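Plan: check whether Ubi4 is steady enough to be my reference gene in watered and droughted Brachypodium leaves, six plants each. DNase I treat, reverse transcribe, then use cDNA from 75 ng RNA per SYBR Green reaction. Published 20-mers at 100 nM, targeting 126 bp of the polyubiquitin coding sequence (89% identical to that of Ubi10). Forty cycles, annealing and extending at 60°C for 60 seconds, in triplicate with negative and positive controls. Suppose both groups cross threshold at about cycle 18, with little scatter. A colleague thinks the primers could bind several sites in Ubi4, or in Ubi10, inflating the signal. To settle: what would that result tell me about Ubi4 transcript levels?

Think about what one of your primers meets during each minute at 60°C. Polyubiquitin cDNA consists of tandem 228-base repeats, all encoding the same protein and differing mainly at silent positions. The primer therefore finds its intended site, several near copies on the same molecule, and more on Ubi10 cDNA. Once it extends from an imperfect site, the descendants of that product match it perfectly.

Extra sites within Ubi4 are thus likely. They could give additional 126 bp product and longer products of about 354 and 582 bp, which your extension time allows and SYBR Green reports. This would bring the threshold cycle forward, but by about the same amount in both groups, so alone it would not hide a drought response.

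Ubi10 matters more, because the leaf regulates it separately. At 89% identity, a 20-mer averages about two mismatches, and the best of several repeats may have one or none. Your low primer concentration helps, but internal mismatches often permit priming, and Ubi10 is also an abundant transcript. A contribution of a few percent would be harmless, but a substantial one is plausible here. If it supplied half the signal, halving Ubi4 would delay the threshold by only about 0.4 cycles, and a 50% rise in Ubi10 would erase even that. Your controls and tight triplicates would look fine.

I would read the result as showing an abundant, steady polyubiquitin signal per unit of RNA, probably from more than one site and possibly both genes. That signal may serve as a normalizer in these conditions, but it does not establish Ubi4's own abundance or stability. Align the primers against every repeat of both genes and check the products by gel and melt curve, remembering that Ubi10 could give the same size. To measure Ubi4 itself, retest these cDNAs with primers in its unique 3′ untranslated region.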